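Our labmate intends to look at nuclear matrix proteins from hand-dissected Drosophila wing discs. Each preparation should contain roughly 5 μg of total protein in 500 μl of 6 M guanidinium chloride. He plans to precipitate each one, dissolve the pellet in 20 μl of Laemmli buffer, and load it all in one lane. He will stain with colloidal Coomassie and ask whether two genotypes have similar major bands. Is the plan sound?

The plan is sound. Precipitating first is avoidable work when a fly nuclear matrix extract is rich in protein, sits at about 3 M guanidinium, and is wanted for a qualitative gel. Such samples can go straight into sample buffer, with the wells flushed and the running buffer changed early in the run.

His extracts contain only about 0.01 μg of protein per microliter. Bringing them from 6 M to 3 M would halve that, and after adding 5× sample buffer, a 25 μl load would hold about 0.1 μg spread across all the bands. That is too little for a useful Coomassie profile, even if none were lost. He needs to concentrate the protein, and precipitation does so while removing the salt.

He should use a precipitation protocol suited to dilute protein, treat both genotypes identically, and wash carefully because the pellets may be invisible. He should then dissolve each pellet in 20 μl, boil, and run the whole sample as he proposed.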